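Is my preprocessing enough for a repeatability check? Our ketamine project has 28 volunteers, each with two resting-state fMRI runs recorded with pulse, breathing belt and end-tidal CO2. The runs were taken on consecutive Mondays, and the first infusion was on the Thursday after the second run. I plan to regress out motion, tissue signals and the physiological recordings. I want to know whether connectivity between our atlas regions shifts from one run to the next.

Best answer: Yes, your plan suits these two runs.

Ketamine scans need extra care when one condition is recorded under the drug. It changes heart rate and can change breathing and movement, adding spatially structured artefacts that survive ordinary regression and resemble increased connectivity. Removing noise components found by independent component analysis can then turn mostly increases into mostly decreases, so pipelines have to be compared.

Both of your runs, however, came before the first infusion. Ketamine cannot have added noise to either, so go ahead with the usual analysis.

1. Realign each run, register it to the atlas, and extract each region's mean time course. Apply the same motion exclusion rule at both visits.

2. Build one nuisance model per run. Include 24 motion terms, namely the six realignment parameters, their derivatives and the squares of all twelve. Add white matter and cerebrospinal fluid signals, cardiac and respiratory phase terms, heart rate, respiratory volume and end-tidal CO2.

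3. High-pass the data and regressors identically at 0.01 Hz, and remove all the regressors in a single fit.

4. Correlate the residuals for every pair of regions. For each volunteer, calculate atanh(r_second) − atanh(r_first).

5. Test those differences against zero across volunteers, with false discovery rate correction over connections.

6. Report the mean differences with confidence intervals, along with your clean-up and routine summaries of motion and physiology. Add an intraclass correlation for each connection, because the absence of a group shift does not show that individual values repeat well.

Describe the outcome as the repeatability of BOLD connectivity under that preprocessing. Revisit the clean-up if you later analyse runs recorded during the infusion.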